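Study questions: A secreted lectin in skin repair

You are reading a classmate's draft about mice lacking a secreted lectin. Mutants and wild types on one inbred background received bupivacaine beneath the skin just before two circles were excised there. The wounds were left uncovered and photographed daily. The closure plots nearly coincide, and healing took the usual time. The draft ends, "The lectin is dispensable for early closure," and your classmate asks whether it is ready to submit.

**Question 1. Does the final sentence follow from the data?**

No. Bupivacaine at the wound can impede closure for days, long after the block wears off. If it takes away the wild type's advantage, identical dosing makes different genotypes look alike. Later catch-up can leave healing time normal, and adding animals only makes the misleading comparison more precise. The mechanism is unsettled, so genes unrelated to nerves are not exempt. The draft should say, "We found no difference under local bupivacaine. Because this drug may obscure one, the lectin's role is undetermined."

**Question 2. What experiment and calculation are needed?**

Above all, the genotypes must be compared without bupivacaine. Assign mutants and wild types at random to saline or drug, and run the four groups together. Settle on replacement pain relief with veterinary staff and provide it to every group, bearing in mind that systemic drugs can also change healing.

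Convert areas to fractions of their day 0 values, f(t). Add [f(t) + f(t+1)]/2 over successive days, analysing days 0–5 separately from the whole curve. Average the two wounds so that each mouse counts once. If D is the mutant mean minus the wild-type mean, estimate D(saline) − D(drug) and its confidence interval. Choose group sizes for this quantity using pilot variability.

**Question 3. What would make the answer convincing?**

Masking is indicated if wild types close more slowly with bupivacaine and D shrinks. Check both, because the supporting evidence is limited, other laboratories report mixed effects, and some null results are real.

If a deficit appears, attempt rescue by treating one of each mutant's wounds with lectin and the other with vehicle. Finally, measure lectin expression in this strain and repeat on another background before generalising, since a knockout can delay healing in one strain and leave another unaffected.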